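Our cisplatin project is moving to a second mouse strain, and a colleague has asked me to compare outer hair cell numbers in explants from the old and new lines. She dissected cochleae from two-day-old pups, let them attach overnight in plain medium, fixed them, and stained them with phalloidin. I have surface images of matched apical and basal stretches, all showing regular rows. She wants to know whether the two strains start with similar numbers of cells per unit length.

The project's name made me pause, because explants exposed to cisplatin can retain bundles whose cell bodies have disappeared. Surface counts then run high, and each bundle has to be checked against a myosin VIIa-labeled body before it is called a survivor.

Reading her protocol again, I see that this tissue went from plain medium straight into fixative. It never met the drug, so that source of stray bundles is absent. In healthy, untreated epithelium, a bundle is a sound marker for a hair cell, and I can work from the pictures she gave me.

I will hide the strain labels, measure the length along the rows in each image, and count the outer hair cell bundles within it. Dividing the count by the length in micrometers and multiplying by 100 gives cells per 100 μm. Where both ears came from one pup, I'll average them so that each animal contributes once per region. Then I'll compare apex with apex and base with base, and send her the strain differences with confidence intervals.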